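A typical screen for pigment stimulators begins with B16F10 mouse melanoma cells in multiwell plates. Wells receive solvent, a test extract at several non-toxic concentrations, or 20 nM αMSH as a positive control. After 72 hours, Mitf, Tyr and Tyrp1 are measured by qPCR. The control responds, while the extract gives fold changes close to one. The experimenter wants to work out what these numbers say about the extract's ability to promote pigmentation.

Test the extract again alongside a dose of αMSH too low to act alone. The need for this follows from how the readings arise.

In skin, melanocytes receive αMSH and other signals from keratinocytes. As a simple model, write expression as baseline + D + f(A × S). Here D is direct induction by the extract, S is the incoming signal, A is its amplification by the extract, and f stays near zero at low input, then rises and saturates.

In monoculture, S is nearly zero, so even a large A changes nothing. The positive control brings its own S and therefore cannot expose the problem. At saturation, A is hidden again. Amplification shows best when S sits just below the rise, which leads to this procedure.

1. Titrate αMSH from 0.02 to 20 nM. Take the highest dose that leaves transcripts, tyrosinase activity and melanin at baseline. This priming dose may be near 0.2 nM.
2. Prepare vehicle, priming alone, 20 nM αMSH, and every non-toxic extract dose with and without priming. Match the solvent, and add extract and hormone together in phenol red-free medium.
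3. Collect RNA at 72 hours. The positive control should raise Mitf and Tyr, though Tyrp1 may not follow. Reduce the priming dose if it acts alone.
4. Compute 2^(−ΔΔCt), referring primed extract to priming alone and unprimed extract to vehicle. Test the extract-by-αMSH interaction by two-way ANOVA on ΔCt.
5. Confirm dose-dependent hits in primed cells by L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, subtracting extract blanks and normalizing to protein.

An extract that works only with priming is a potentiator. Keratinocyte co-culture can also supply S, though it may be less sensitive. The experimental support is narrow, so only the retest will tell you whether this explains your negative.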